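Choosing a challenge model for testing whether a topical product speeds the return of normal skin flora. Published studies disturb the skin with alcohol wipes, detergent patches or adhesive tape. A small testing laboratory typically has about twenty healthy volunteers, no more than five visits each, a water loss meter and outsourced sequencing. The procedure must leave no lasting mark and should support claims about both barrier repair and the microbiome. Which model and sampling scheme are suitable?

I'd use tape stripping on the volar forearm, because it disturbs both barrier and flora. Alcohol wipes barely affect the barrier, so suit microbiome-only claims. Detergent patches (0.5 to 1% SLS for 24 hours) suit irritation claims, but marks can linger.

1. Provide a bland cleanser for a week beforehand, and exclude recent antibiotic users and anyone prone to keloids or hyperpigmentation.
2. Randomise four sites to stripped with product, stripped with vehicle, stripped untreated and intact. Give each a separate 2 cm² patch per visit.
3. On day 0, swab baseline patches unstripped. Recovering flora may resemble deeper layers, so also swab an extra patch after about 10 strips (by 15, bacterial DNA can be undetectable). Strip the wound patches about 15 times, or until water loss reaches about three times baseline, stopping sooner if the skin glistens.
4. Apply products twice daily and revisit on days 1, 3, 7 and 14, at least 12 hours after application. Acclimatise for 20 minutes, read water loss with a clean probe, then swab an unsampled patch.
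5. Request 16S V1 to V3 sequencing and total 16S qPCR, including blanks, a mock community and the product itself.

Compare product with vehicle on water loss recovery and similarity to both baselines. Pilot on three or four people first to check DNA yield and fading of marks. These strip counts are for upper buttock and results vary between labs, so run qPCR after 0, 5, 10 and 15 strips, choosing the deepest baseline reliably above blanks. If yields are poor, the upper back gives more.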